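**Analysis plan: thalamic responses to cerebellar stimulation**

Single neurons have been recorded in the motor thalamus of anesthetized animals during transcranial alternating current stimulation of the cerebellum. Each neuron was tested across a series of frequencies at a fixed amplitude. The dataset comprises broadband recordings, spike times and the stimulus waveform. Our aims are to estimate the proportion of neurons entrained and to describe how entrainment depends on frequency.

**Primary outcome.** For every neuron and frequency, we will inspect a histogram of the N spike phases θ and compute both PLV1 = |mean(exp(iθ))| and PLV2 = |mean(exp(2iθ))|. Responsiveness will be decided from max(PLV1, PLV2).

**Rationale.** Thalamic spikes often gather at two opposite phases during this stimulation, probably through convergence from differently oriented Purkinje cells. The conventional phase-locking value, PLV1, approaches zero for equal peaks and retains only a third of its value for a 2:1 split. Because the pattern is most common near the most effective frequencies, PLV1 alone could both undercount responders and flatten the tuning curve. Multiplying phases by two brings the peaks into register.

**Threshold.** A response must exceed 4.2/√N, well above the maximum's 99th-percentile chance level of about 2.3/√N for independent spikes. We will estimate chance empirically, particularly in bursting neurons, from false cycle lengths unrelated to the stimulus or its harmonics. We will allow for multiple frequencies and repeat the analysis with lower and higher thresholds.

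**Classification and reporting.** Significant responses will be classed as bimodal where PLV2 exceeds PLV1, separately at each frequency. Significance of PLV2 will not suffice, since a sharp single peak also produces it. Figures will show both tuning curves and the bimodal proportion, noting that equal scores require peaks half as wide on PLV2.

**Quality control.** Harmonics, or spike loss at both current extremes, can imitate bimodality. Before final spike detection, we will subtract a moving cycle-averaged artifact template, which removes harmonics that a notch at the fundamental would leave. Waveforms will be compared across phases. Each peak's delay will be estimated as its unwrapped phase slope, in radians per hertz, divided by 2π. Roughly 5 ms is plausible in rats.

**Interpretation.** Weakly locked, unequal opposing inputs can look unimodal, so shape changes will not be taken as changes in input. We will not extrapolate to awake animals or humans.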